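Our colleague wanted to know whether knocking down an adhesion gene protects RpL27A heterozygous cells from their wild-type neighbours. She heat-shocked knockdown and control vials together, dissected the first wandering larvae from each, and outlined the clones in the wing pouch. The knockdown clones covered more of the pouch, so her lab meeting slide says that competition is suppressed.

She needs to repeat this with sexed larvae. Minute clones cover substantially less of the pouch in males, so extra females in her knockdown sample could produce the whole apparent rescue. Autosomal FLP would not remove this gap, and neutral clones would not reveal it. She should compare loser area divided by pouch area within one sex and heat-shock batch. Before claiming suppressed competition, she should separately score the apoptotic fraction of losers within two cell diameters of winners. That readout shows no detectable sex difference, even though coverage does.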